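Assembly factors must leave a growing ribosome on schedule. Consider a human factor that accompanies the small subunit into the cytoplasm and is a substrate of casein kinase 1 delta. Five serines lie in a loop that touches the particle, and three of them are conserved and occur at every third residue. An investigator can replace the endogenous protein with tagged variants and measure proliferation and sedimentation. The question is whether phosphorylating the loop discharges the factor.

An alanine substitution can remove both a phosphate acceptor and a binding contact. These losses have opposite effects on release. Changing the principal acceptors may trap the factor, whereas changing the entire loop may free it again by weakening its attachment. A healthy five-site mutant therefore cannot exclude regulation.

For this reason, the initial experiment should contain partial and complete replacements side by side. Here the key construct lacks the three regularly spaced serines. It is accompanied by overlapping doubles within that trio, a quadruple, a mutant of the other two serines, the five-site mutant and a glutamate trio.

Variants are compared with wild type and ranked by particle retention. The most retained should also delay maturation, and its glutamate counterpart should do better if the mimic works. When the five-site protein is less phosphorylated in vitro yet supports better growth, salt extraction or kinase depletion is used to test for bypass.

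Such masking has little documented precedent, and its mechanism is unproven. Where sites are truly redundant, the complete replacement may still be the informative one.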